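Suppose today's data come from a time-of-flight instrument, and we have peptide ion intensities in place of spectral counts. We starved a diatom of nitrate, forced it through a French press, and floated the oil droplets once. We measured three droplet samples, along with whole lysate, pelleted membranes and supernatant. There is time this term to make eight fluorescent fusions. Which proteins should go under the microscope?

Rank by abundance within the droplet fraction, and let that alone earn a place. With intensities, divide each protein's summed signal by its number of theoretically observable peptides, convert to a share of the sample, and average replicates. Require two peptides and detection in all three samples.

You will be tempted to demand enrichment and calibrate on the known coat protein. But a ratio compares shares, whatever the instrument. Debris may lower the droplet share, and stray droplets may raise the control shares. A true coat protein can thus sit near one against everything. If it is plentiful and your stained droplets look intact, carry on.

Your pool is the top tenth, plus anything exclusive, over tenfold enriched against any control, over fivefold induced, or lipid-related by homology. Drop obvious contaminants and work downward by abundance. Between close neighbors, favor enrichment against all controls, while keeping a few abundant, unenriched proteins. Don't promote scarce proteins for induction or demand hydrophobic anchors.

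The support is slim and comes from spectral counting, so check every fusion against Nile red.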